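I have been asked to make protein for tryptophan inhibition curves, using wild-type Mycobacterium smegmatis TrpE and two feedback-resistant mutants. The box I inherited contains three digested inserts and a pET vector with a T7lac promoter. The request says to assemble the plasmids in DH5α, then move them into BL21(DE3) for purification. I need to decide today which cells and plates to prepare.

Feedback-resistant TrpE can burden a cloning host only if it is expressed. With constitutive hsp60, which E. coli recognizes, such mutants can be unrecoverable, and I would electroporate the ligations directly into mycobacteria. My inserts will sit behind T7lac, however, and DH5α has no T7 RNA polymerase, so they should stay essentially silent. I will follow the request as written, transforming DH5α, selecting on LB with the vector's antibiotic, and sequencing minipreps. Confirmed plasmids will go into BL21(DE3), which I will leave uninduced until the cultures are ready.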